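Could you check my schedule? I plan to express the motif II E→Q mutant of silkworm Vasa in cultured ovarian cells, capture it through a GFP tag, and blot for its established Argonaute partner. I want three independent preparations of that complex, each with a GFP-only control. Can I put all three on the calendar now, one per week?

Your timetable relies on a catalytic mutation to hold together a complex that normally comes apart. Stopping an enzyme preserves a contact only if the arrested form still binds the partner, and that can differ between close relatives. In DDX43, the same substitution nearly abolishes hydrolysis and allows RNA clamping with ATP, yet brings down less Argonaute than wild type. Someone borrowing it for an untested helicase would therefore need to set aside time for wild type and a comparison of lysis buffers.

You, however, are using Vasa, the very enzyme in which this trap is established, and you want the complex it is known to hold. Nothing is being assumed from a relative. Book the three weeks, and run the mutant with its GFP-only control as planned.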